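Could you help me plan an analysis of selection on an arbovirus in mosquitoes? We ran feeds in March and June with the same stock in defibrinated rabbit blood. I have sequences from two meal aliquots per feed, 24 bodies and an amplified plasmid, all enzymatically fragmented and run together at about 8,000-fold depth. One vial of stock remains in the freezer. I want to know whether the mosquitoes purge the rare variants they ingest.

Most people would start by confirming that duplicate meals agree and then counting the variants missing from bodies. However, both duplicates can share false variants. Guanine may oxidize in blood and be read as U, and the resulting calls can survive quality, mate-overlap and strand-bias filters. Enzymatic fragmentation cannot undo that earlier damage. Their absence from bodies would look like purifying selection.

First, bring all libraries to equal depth and call them individually, keeping low frequencies. Avoid a 2% floor, which could erase most of the real variants you care about. Your plasmid estimates processing error but says nothing about exposure to blood.

Second, build a table of all twelve substitutions for every sample, oriented to the genome so that G>U and C>A stay distinct. Record variant counts and rates. The G>U rate is the number of T bases read at consensus G positions divided by total depth at those positions, and the other eleven follow the same pattern.

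Third, and most importantly, set March, June and the bodies side by side, and plot variants by position with a color for each type. Suspect damage if either feed has dispersed, rare G>U calls in excess of the bodies. If every library has the excess, investigate shared preparation. If the spectra look alike, no correction is needed.

Fourth, if only one feed is affected, use the other as your baseline. If both are, sequence your remaining vial. Should that fail, drop G>U calls in the affected frequency band from both meals and bodies, and label them uncertain.

Finally, calculate diversity for all samples with and without G>U, using approximately 1 − Σp² per site, where p is each allele's frequency. Redo raw-count metrics too, although Shannon entropy can barely move while nucleotide diversity is inflated severalfold. Check that March and June converge and whether the loss in bodies persists.

This advice rests on limited observations, and oxidation is only the probable explanation, so base the decision on your own spectra.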